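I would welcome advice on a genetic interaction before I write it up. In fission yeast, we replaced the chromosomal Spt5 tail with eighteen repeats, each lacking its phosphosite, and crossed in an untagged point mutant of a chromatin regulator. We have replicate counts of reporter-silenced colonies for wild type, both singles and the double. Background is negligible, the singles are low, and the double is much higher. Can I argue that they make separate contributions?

Yes, provided the excess holds up across replicates. Synergy involving a repeat allele can mislead when the array has been shortened, because the lost repeats act as a third mutation. Your eighteen repeats are the native number, so that concern does not arise and your four strains are the right comparison.

Calculate the silenced fraction in each biological replicate, and estimate the single-mutant frequencies a and b. Compare the double mutant with a + b − ab, the expectation for independence, and with max(a, b), the approximate expectation for epistasis. Report intervals that include the uncertainty in both singles. With low frequencies the two expectations may overlap, but a double mutant clearly above both is still synergistic.

In that case, write that the interaction is consistent with separate contributions to preventing silencing. Keep the usual qualification that partial-function alleles in one pathway can also synergize, since your point mutant may retain activity. A second phenotype in the same strains would show how general the interaction is. You can go ahead without building any new arrays.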